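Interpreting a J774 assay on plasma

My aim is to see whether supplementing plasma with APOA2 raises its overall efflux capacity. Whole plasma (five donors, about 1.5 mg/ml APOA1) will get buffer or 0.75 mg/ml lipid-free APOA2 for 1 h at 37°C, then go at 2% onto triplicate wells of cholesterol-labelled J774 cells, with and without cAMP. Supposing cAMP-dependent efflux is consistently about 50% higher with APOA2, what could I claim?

Let's start with what reaches the cells. At 2% plasma, we have about 30 µg/ml APOA1 and 15 µg/ml added APOA2. In J774 cells, cAMP induces ABCA1, so subtracting the untreated wells mainly gives us efflux to lipid-poor apolipoproteins and very small HDL.

We might first worry about where the extra acceptor comes from. APOA2 binds HDL avidly and can displace APOA1, while any APOA2 left free can itself accept cholesterol through ABCA1. Even a few µg/ml of either could matter, so these routes could plausibly explain the whole rise. But our question is whether supplementing plasma raises its capacity, and both are real ways of doing that. They would only undermine a claim that APOA2-containing HDL particles are intrinsically better acceptors.

Next we should ask whether the ABCA1 gain could hide a loss elsewhere, since we care about overall efflux. Suppose, roughly, that control plasma gives us 10 units with cAMP, of which 4 are cAMP-dependent. A 50% rise adds 2 units, so basal efflux would have to fall from 6 to 4 to cancel it. That is unlikely, because basal efflux depends largely on lipoprotein phospholipid and other bulk acceptors, and we have removed none of these. Our existing wells will show it directly. With basal efflux unchanged, this example gives a total rise of 20%.

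So we could claim that adding 0.75 mg/ml APOA2 raises the cAMP-dependent, largely ABCA1-mediated efflux capacity of whole plasma from these five donors by about 50%. We should expect overall capacity to rise too, by a smaller percentage, which we report from the unsubtracted cAMP-treated wells alongside the basal values. That answers the question for plasma supplemented in vitro, while leaving open which acceptor is responsible and whether raising APOA2 in a person would do the same.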